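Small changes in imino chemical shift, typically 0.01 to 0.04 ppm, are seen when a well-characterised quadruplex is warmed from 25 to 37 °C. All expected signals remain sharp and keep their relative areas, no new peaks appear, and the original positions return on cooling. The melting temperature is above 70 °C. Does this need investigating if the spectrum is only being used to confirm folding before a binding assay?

No, this is normal, and you can go ahead with the binding assay. Imino shifts vary with temperature, usually moving upfield on warming as hydrogen bonds lengthen slightly. Your changes amount to about 1 to 3 ppb per degree, which is ordinary for hydrogen-bonded protons. Sharp signals, constant relative areas and full reversibility, more than 30 °C below the melting temperature, all indicate that the same fold persists.

Keep a spectrum recorded in the assay buffer at the assay temperature as your reference. If you later follow binding by NMR, compare free and bound spectra at the same temperature, since shifts this size could pass for weak binding. Reference to DSS, because water itself moves by about 0.13 ppm over this range.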